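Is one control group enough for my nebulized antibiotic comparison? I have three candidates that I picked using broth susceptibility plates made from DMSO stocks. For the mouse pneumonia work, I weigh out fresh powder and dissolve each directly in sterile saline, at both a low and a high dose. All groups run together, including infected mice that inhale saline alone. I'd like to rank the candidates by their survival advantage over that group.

Yes, your single saline sham is enough.

Extra controls become necessary when some candidates need DMSO in the nebulizer. It is then tempting to put everything in DMSO and assume its effect subtracts out. There is limited evidence, from silver compounds, that inhaled DMSO can strip away high-dose benefit and turn the dose response upside down. In that situation you would keep the soluble drugs aqueous, run a sham for each vehicle, and add arms giving a soluble drug in DMSO to link them.

Your DMSO was used only for the plates. Because the animal doses go from powder straight into saline, none reaches the lungs, and your sham already matches every treatment. Adding DMSO groups would spend mice on a formulation you aren't using.

Go ahead and calculate treated survival minus sham survival at your prespecified endpoint, with confidence intervals. Plot Kaplan–Meier curves and use log-rank tests adjusted for multiple comparisons. You can compare all three candidates directly at each dose, bearing in mind that small groups may not separate close competitors.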